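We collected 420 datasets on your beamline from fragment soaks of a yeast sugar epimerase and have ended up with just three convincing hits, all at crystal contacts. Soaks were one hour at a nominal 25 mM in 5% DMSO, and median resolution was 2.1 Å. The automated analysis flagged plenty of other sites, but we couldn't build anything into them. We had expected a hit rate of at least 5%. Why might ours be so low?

My best bet is that the pockets are inaccessible in this crystal form, since the contact hits show that fragments get into the lattice. Display symmetry mates and check for a blocked entrance, closed domains, or bound sugar, sugar nucleotide or cryoprotectant. Obstructive packing needs another form, while a competitor needs washing out or replacing.

Next, crystal variation could be hiding weak binders, especially if the unbuildable sites recur across compounds. Cluster the datasets with cluster4x and rerun PanDDA before collecting more. If your epimerase uses NAD, check its density, since loops around an unfilled site can move and create false events. If it is weak or absent, regrow with about 5 mM NAD.

Finally, fragment occupancy may simply be low. Try 50 to 100 mM for three hours or overnight, if the crystals tolerate the DMSO.

The most useful experiment is soaking a known ligand under your original conditions. If it binds, pursue clustering and stronger soaks. If it doesn't, try cocrystallisation and matrix seeding for new packing.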